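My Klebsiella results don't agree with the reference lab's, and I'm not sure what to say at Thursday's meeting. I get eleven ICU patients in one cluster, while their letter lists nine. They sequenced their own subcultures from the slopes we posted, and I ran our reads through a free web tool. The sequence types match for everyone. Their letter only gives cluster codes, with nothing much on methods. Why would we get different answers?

Most likely the two analyses use different methods or cluster cutoffs, and two patients fall near the boundary. Matching sequence types are too coarse to settle that.

Look at those two patients' distances from the other nine. If they're borderline, suspect the cutoff. If their coverage is poor or many loci are missing, your tool may understate differences, so resequence. If they're nearly identical with good data, suspect different colonies or a labelling error.

Ring the reference lab for their method, threshold and distances, and check both isolates passed quality control. Swapping reads will separate an analysis difference from a sample difference. If it's the analysis, ask whether the two group with the nine on a whole-genome SNP tree that includes unrelated isolates of that type, since distance alone may pull in close outsiders.

On Thursday, say that nine are confirmed by the reference lab and two are possible cases under review, with all eleven kept in the infection control investigation.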